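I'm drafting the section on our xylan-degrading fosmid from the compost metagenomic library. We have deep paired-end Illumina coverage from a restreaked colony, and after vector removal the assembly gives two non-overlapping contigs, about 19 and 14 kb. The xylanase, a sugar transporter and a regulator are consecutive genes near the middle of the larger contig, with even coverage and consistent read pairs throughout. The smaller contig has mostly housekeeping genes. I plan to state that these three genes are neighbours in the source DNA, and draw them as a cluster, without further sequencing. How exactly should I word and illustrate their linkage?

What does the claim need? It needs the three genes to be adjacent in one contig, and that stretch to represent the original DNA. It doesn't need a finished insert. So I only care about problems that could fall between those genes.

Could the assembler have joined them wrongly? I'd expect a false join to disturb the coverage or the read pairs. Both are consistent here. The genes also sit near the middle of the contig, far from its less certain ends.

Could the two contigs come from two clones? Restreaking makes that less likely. Could one clone carry two unrelated inserts? It could, with a vector copy at each join, and vector removal would hide that. The 33 kb total doesn't exclude it, because a second backbone could still fit in a lambda particle.

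Would that touch this claim? No. It would matter if I linked a gene on one contig to a gene on the other. These three lie in the middle of one continuous, well supported sequence, with no vector between them. Their order holds whatever the smaller contig turns out to be, so no further sequencing is needed.

I would write, "The clone yielded two contigs of approximately 19 and 14 kb. The xylanase, putative sugar transporter and putative regulator genes are consecutive within the larger contig, supported by even coverage and concordant read pairs, indicating that they are neighbours in the source DNA."

Draw three arrows to scale on one line, in their observed order and orientation, with coordinates on the 19 kb contig.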